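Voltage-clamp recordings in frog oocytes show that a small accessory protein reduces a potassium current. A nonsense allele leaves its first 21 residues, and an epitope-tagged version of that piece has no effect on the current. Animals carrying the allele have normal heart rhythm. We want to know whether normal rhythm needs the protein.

Let N be the normalized current with an allele making no peptide, and W the wild-type current. An allele retaining fraction f of the inhibition gives M = N − f(N − W), so f = (N − M)/(N − W).

The fusion measures its own f. Tagging can apparently take so short a peptide from fully active to inactive, although evidence comes from one protein. Therefore, record M from the exact untagged allele, alongside N, W and channel-only controls. If f is near one, inhibition survives. Test rhythm in animals making no peptide.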